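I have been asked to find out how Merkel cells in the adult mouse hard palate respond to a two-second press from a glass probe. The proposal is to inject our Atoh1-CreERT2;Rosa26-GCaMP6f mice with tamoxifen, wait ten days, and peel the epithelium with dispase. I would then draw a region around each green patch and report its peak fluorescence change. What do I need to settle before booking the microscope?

I need to know whose signal I would be recording. In palate, this cross labels mostly non-Merkel cells, and those can respond to compression too, so a brightening patch would not establish a Merkel cell response. I want VGLUT3-Cre driving GCaMP6f, since nearly all the palatal cells it labels contain the Merkel marker keratin 8. I will set up that cross and stain whole mounts for GFP and keratin 8. Once about 90% of the labeled cells prove positive for the marker, I will record, outlining one cell body at a time.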